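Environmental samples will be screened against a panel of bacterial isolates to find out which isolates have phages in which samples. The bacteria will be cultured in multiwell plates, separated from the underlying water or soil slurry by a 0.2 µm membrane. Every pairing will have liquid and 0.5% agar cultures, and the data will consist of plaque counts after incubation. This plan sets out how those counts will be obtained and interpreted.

Primary requirement. Only wells tightly covered with adhesive PCR film throughout incubation will be eligible as negatives. An ordinary lid seems adequate because the membranes stay wet, yet the reservoir does not dependably replace what the wells lose. The result is weaker liquid enrichments and agar cultures that may return no phage. Film will be pressed onto each rim, with no holes, and the plate kept in a lidded, Parafilm-wrapped tray. Phages need no evaporative flow to enter, and limited air does not rule out enrichment.

Validation. With a known phage at 10^6 PFU/mL in the reservoir, we will calculate R = well titre / reservoir titre. An R near one in uninoculated wells demonstrates passage, while an R far above one with hosts demonstrates amplification.

Scoring. Plaques from either medium make a pairing positive. A plaque-free well whose volume has fallen is inconclusive and will be rerun once the seal is corrected.

Uncertainty. The advantage of film has not been measured across many hosts, and its mechanism is unsettled. Poor growth under film, or incubation without shaking, will prompt a separate spiked check.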